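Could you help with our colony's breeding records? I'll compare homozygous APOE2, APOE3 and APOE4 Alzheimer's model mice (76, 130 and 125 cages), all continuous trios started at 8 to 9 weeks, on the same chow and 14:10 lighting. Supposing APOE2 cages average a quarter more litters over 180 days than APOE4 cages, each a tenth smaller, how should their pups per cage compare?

Let's write pups per cage as litters per cage times pups per litter. APOE2 has 1.25 times the litters and 0.90 times the litter size, so we get 1.125. Before accepting that, we can ask whether anything in the husbandry breaks the multiplication.

We have chow that supplies fat to mice with different lipid handling, lighting that affects cycling, and continuous trios that allow postpartum mating and shared nursing. Any of these could favour one genotype, so another colony might see a different gap. But all are shared here, and whatever they do is already included in the litter numbers and sizes we were given. They bear on how widely the result applies and leave this colony's arithmetic intact.

Then we have the cage checks. Two females can deliver close together and be recorded as having one large litter, and disturbance can lead to pups being eaten. Merging litters lowers the count and raises the size by compensating amounts, so total pups are unchanged. Losses matter only if we measure litter size at birth and want pups at weaning. Even then, APOE2 survival would have to be about 11% lower in relative terms to erase the advantage, and nothing given suggests that. We just need to count at the same stage throughout and take mean litter size as total pups divided by total litters.

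So we expect APOE2 cages to produce about 12.5% more pups than APOE4 cages over 180 days. For illustration, eight litters of six give 48 pups, while ten litters of 5.4 give 54. The unequal cage numbers affect precision without changing that ratio, and these figures say nothing about where APOE3 falls.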